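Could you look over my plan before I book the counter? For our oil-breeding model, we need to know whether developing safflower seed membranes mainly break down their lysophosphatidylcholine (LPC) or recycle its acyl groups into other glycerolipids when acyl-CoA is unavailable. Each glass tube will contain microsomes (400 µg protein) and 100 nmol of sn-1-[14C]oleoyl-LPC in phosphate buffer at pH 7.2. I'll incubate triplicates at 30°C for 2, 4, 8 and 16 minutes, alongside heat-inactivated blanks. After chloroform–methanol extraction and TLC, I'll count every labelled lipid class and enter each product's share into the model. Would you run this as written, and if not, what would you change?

The label is well placed for this purpose, since oleate will be counted whether it is released or transferred to another lipid. Some migration from sn-1 to sn-2 can occur at pH 7.2, but that does not change the lipid class. Phosphate supplies no activation energy, and without added ATP and CoA, residual acyl-CoA should support little sustained acylation. Heated blanks cover chemical hydrolysis and labelled impurities, while glass suits the extraction.

The weak point is the amount of LPC, which is a detergent as well as a substrate. Microsomes containing 400 µg of protein plausibly carry a few hundred nanomoles of phospholipid, so 100 nmol would make LPC roughly a fifth to a third of the total, against a few percent at most in normal membranes. You give no volume, but even in a millilitre it is nominally 100 µM, well above its critical micelle concentration. Most will enter the membranes, so modest dilution would not help.

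That loading need not affect the competing routes equally. Disturbing the bilayer can inhibit one enzyme while improving substrate access for another. Moreover, transfer between two LPC molecules to form phosphatidylcholine uses LPC as both donor and acceptor, so abundance may favour recycling. You could obtain tight triplicates and linear time courses with product shares that describe only an overloaded membrane. The blanks would not reveal this, and those shares are precisely what enters your model.

Counting does not require so much material. At around 50 mCi/mmol, 4 nmol gives over 400,000 dpm, enough for minor products, although the smaller pool may be consumed sooner.

I would not run it as written. Cut LPC to about 4 nmol per tube, using undiluted high-specific-activity label, and move sampling to 0.5, 1, 2 and 4 minutes so that shares reflect early rates. Keep everything else. I am confident the original loading is unphysiological; distortion of the product split is a substantial risk, though its size and direction are uncertain.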